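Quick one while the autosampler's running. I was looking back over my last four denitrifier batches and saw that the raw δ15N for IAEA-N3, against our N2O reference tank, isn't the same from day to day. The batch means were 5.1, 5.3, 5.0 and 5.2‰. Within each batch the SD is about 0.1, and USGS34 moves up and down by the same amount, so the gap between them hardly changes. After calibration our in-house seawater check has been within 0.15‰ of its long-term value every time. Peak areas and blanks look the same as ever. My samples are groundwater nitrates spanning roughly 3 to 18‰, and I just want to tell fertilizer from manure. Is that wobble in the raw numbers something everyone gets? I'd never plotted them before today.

Yes, everyone gets that, and your numbers look healthy. A range of 0.3‰ across four batches is ordinary for the denitrifier method. The tank gas bypasses the bacteria, the purge and trap and the GC, so small daily differences in those steps, and in the source, show up as a shift against the tank.

What matters is that IAEA-N3 and USGS34 move together. That means you have a common offset, which your samples share and the calibration removes. Your seawater check staying within 0.15‰ confirms it independently. Keep calibrating each batch against its own standards, and there's no need to rerun anything.

Now that you have the plot, keep it as a control chart, along with the gap between the standards and the calibrated check value. I'd only investigate if the gap began shrinking, which usually means a growing blank, or the check repeatedly missed by more than about 0.3‰.

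Those two standards only span −1.8 to +4.7‰, so your heavier samples are extrapolated. That's unlikely to change a source assignment, but for publication it's worth including USGS32 or a well characterized nitrate near +20‰, if you don't already.

Your precision is ample for the job. Nitrate from synthetic fertilizer is typically within a few per mil of zero, while manure usually gives about +10 to +20‰. The larger uncertainty is in the interpretation, since soil nitrate falls in between, septic waste overlaps manure, and denitrification can make fertilizer nitrate look like either. The δ18O from the same runs helps with that last one. If it rises by about 0.5 to 1‰ for each 1‰ in δ15N, especially in wells with low oxygen, consider denitrification before calling a heavy sample manure.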